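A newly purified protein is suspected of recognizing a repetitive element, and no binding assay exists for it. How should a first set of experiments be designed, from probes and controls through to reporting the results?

Start with a gel shift, which needs little protein and can reveal multiple complexes.

- Make a fluorescent probe with three or four repeats, plus scrambled and point mutant controls of equal length. Test the duplex and each strand, since one may bind far more tightly, or RNA if appropriate.
- Titrate 1 nM to 3 µM protein against 1 to 5 nM of each probe in buffer containing 100 mM salt and BSA. Incubate for 30 minutes and run a cold 6% native gel.
- Compete with 1- to 100-fold excess unlabeled repeat or scramble, using the tightest-binding probe and subsaturating protein. Even a selective protein can lose its shift to excess scramble, because abundance compensates for weak affinity. Include probe alone and a mock purification to catch contaminants.
- Report full gels, sequences, conditions and apparent Kd with uncertainty from three independent titrations, using a quadratic fit if Kd approaches the probe concentration. Judge specificity by Kd ratios between probes.

If complexes smear or nothing shifts, try lower salt or fluorescence anisotropy, which measures binding in solution.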